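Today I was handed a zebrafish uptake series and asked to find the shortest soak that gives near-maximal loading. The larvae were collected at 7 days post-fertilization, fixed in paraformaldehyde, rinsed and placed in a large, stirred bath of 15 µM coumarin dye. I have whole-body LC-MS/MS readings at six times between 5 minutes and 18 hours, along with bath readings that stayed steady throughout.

Could the longest soak give a lower level? That can happen in living larvae of this age, whose uptake and elimination may shift during exposure, although reports are mixed and it needs checking in each setup. These specimens were fixed before dosing, so they have no working liver, kidneys or active transport. Loading is just diffusion and partitioning. I will fit the ordinary curve, C(t) = Css × (1 − exp(−kt)), inspect the residuals as usual, and report 3/k as the time needed to reach about 95% of the plateau.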